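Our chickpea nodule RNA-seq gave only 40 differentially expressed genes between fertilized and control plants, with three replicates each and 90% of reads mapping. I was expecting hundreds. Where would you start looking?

Start with a PCA plot, because with three replicates, one odd sample can erase most of your list. Mapping looks fine.

- If replicates scatter, suspect mixed nodule ages, root contamination or batch effects. Add known batches to the model, and relabel or drop samples only with independent evidence.
- If the groups overlap with little scatter, the treatment was probably weak. Check whether leghemoglobin fell and nitrate reductase rose, then review dose, timing and background nitrogen in the controls.
- If they separate cleanly, check the analysis. Give DESeq2 raw counts, remove any fold change cutoff, and confirm roughly 10 million or more reads per sample were assigned to genes.

Should the list stay short, gene set enrichment on the full ranking can still reveal pathways. For a repeat, use five or six replicates.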